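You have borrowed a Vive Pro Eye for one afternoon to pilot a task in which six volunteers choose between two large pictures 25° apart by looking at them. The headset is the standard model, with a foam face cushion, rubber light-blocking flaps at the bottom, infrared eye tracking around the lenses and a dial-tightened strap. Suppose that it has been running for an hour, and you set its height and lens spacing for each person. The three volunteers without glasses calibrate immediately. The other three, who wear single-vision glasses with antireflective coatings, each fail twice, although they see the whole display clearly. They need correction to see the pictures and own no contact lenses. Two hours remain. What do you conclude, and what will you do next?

Three failures out of three makes it look as though this tracker cannot handle glasses, but repeating a calibration with the same fit mostly repeats the same geometry. Infrared light has to leave the emitters, cross the spectacles, reflect from the eye and return to a camera. Seeing the display clearly only tells us that the visible route is open.

Fog could scatter that light, but the headset is warm and nobody reports haze. There are no progressive zones to distort the pupil, and you have already set height and lens spacing. The coatings remain possible, since a coating designed for visible light can reflect infrared. Still, as a matter of general knowledge, this model works with many ordinary glasses, and whether a reflection hits the camera depends on angle.

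So what happens to the glasses as the headset goes on? The foam catches the frame, the rubber flaps meet its lower rims, and tightening the dial presses everything towards the face. The glasses may end up lifted or tilted, and a flap may be folded inward. A rim, a flap or a displaced reflection could then obscure the tracker's view while the wearer still sees perfectly. That would affect only the glasses wearers, and neither of your adjustments would necessarily undo it.

My leading explanation is therefore how the glasses sit inside the headset, although I am only moderately sure. It is also the one we can fix today, since removing the glasses makes the pictures unusable and switching to head pointing changes the task.

Spend the next fifteen minutes refitting one of those volunteers. Extend the lens-to-face distance enough to clear the frames, seat the glasses normally, and bring the headset on from the front with the flaps folded outward and the strap just snug. Recalibrate, then confirm that instructed looks at each picture register on the correct side, which is all the accuracy 25° requires. If that works, refit the other two and run all six. Otherwise, run the three who calibrated and record glasses compatibility as unresolved.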